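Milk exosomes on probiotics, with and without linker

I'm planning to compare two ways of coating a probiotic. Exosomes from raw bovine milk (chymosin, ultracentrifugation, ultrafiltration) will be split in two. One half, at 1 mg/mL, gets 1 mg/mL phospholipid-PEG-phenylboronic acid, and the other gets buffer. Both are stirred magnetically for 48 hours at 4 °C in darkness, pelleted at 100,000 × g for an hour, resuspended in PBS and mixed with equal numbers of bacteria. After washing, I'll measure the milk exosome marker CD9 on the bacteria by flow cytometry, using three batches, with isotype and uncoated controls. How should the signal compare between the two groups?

I'll follow CD9, which starts in vesicle membranes. Purification losses precede the split, so they affect both groups equally. During stirring, the linker could conceivably dissolve vesicles, leaving CD9 in micelles that are discarded after the spin. However, 1 mg/mL is only roughly 0.3 mM, and two-tailed PEG lipids are poor solubilisers, especially of cold, cholesterol-rich membranes. CD9 also crosses the membrane four times, so it is hard to strip. Most would have to be lost to cancel the gain in binding, which seems unlikely.

The spin then collects the vesicles and leaves most free linker behind, so little remains to compete for bacterial sites. On mixing, boronic acids bind surface diols, with many contacts holding each vesicle. Unmodified vesicles rely on weaker native adhesion, so more of their CD9 leaves in the washes.

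At staining, PEG could hinder the antibody. That would take a dense layer to reverse the comparison, and insertion at 4 °C should be modest.

I expect clearly higher CD9 fluorescence and more positive bacteria with the linker, while unmodified exosomes should give a lower signal, probably somewhat above the controls. The size of the gap will depend on the strain, and it will reflect attached exosomal membrane without itself proving that the vesicles are intact.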